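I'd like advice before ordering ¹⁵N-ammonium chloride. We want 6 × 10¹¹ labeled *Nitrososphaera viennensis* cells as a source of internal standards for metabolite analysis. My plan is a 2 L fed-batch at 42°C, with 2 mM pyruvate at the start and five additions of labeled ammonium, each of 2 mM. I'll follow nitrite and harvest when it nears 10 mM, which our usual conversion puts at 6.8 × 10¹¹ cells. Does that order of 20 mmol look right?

Expect only about 4 × 10¹¹ cells from that plan. With 10 mM ammonium and 2 mM pyruvate, density stops near 2 × 10⁸ cells/mL at around 6 mM nitrite. Your last two additions would turn expensive label into nitrite without adding cells.

1. Budget on the plateau density. You need 3 L before handling losses, so order at least 30 mmol if you keep all five additions.
2. Give 1 mM pyruvate for every 2 mM ammonium, reaching 5 mM in total. This is a workable routine ratio, but a pyruvate shortage is only a possible cause of the stall, so don't budget on extra cells.
3. Measure cells as well as nitrite before each addition and at harvest. Use extracted DNA calibrated against 16S qPCR, at about 3.4 fg per cell.
4. If cells stop increasing while nitrite rises, hold back the remaining label.

Multiply the measured density by the culture volume, and harvest once that total covers 6 × 10¹¹ cells plus your expected losses.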